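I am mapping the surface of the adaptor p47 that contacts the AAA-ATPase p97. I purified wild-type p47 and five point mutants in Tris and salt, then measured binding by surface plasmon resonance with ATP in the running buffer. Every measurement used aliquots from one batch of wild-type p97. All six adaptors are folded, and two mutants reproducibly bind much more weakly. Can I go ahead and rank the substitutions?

Go ahead and rank them against wild-type p47. Fit each concentration series, divide each mutant's apparent dissociation constant by the wild-type value, and report the uncertainty across replicates.

Purification with and without ADP matters when you compare variants of the ATPase itself, because each may respond differently to being prepared without nucleotide. Your substitutions are all in the adaptor, and every measurement uses the same p97 batch. The ATPase's nucleotide history is therefore identical throughout and cannot account for the differences. No repurification is needed.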